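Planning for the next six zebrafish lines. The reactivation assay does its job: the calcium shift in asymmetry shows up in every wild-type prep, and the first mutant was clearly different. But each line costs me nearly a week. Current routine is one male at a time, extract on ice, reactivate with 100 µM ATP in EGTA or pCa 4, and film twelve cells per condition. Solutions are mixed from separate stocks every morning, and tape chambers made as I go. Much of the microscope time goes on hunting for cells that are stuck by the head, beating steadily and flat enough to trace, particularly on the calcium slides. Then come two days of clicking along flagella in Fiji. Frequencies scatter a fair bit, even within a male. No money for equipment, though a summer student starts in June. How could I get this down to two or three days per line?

First try 50 µM ATP plus 50 µM ADP. Higher ATP speeds the beat but can leave fewer zebrafish sperm beating, especially at pCa 4, so this should cut the hunting, while ADP reduces frequency scatter. The best level may depend on your buffer, so compare 50 and 100 µM ATP with ADP fixed. Use whichever gives more steady beaters in calcium for all conditions, with fresh wild-type controls.

To lose the clicking, measure asymmetry from swimming paths. Free sperm circle near the glass, more tightly as the beat becomes more asymmetric.

Block chambers with 1 to 2 mg/ml BSA and film several fields at 10× or 20×, for three seconds each at 50 to 100 frames per second. Track heads in Fiji's TrackMate and take median path curvature from about fifty cells per condition. Count cells that stall or spin in place too, since they may be your strongest responders.

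Compare paths with tracing in wild type and your known mutant before switching. If pCa 4 cells barely progress, try pCa 5, or fall back on tethered cells traced with the free SpermQ plugin. Keep a few close-up movies per line for defects that paths miss.

Freeze single-use solutions and make chambers in batches. Frequency is sensitive to ATP depletion, so keep sperm dilute and film at a fixed time and temperature. If it falls during recording, use fresh chambers. Adding 5 mM creatine phosphate and 10 U/ml creatine kinase also works, but removes your ADP.

Allow two days to film about five mutant males and five wild-type siblings, and one for analysis. The student could run the validation and script the tracking.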